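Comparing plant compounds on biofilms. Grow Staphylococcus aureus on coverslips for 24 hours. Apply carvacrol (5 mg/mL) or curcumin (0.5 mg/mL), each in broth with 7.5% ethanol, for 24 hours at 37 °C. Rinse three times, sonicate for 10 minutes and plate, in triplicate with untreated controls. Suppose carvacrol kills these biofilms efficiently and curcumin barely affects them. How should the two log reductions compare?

The straightforward expectation is a large log reduction for carvacrol and a small one for curcumin. Each is calculated as the mean log10 count from untreated coverslips minus the mean log10 count from treated ones. As a rough illustration, if controls yield 10^8 CFU, efficient killing might leave 10^4 or fewer, a reduction of at least four logs, while a nearly inactive compound would leave between 10^7 and 10^8.

The ethanol could undo this if it killed or detached most of the biofilm by itself, because the untreated controls lack it and its effect would be credited to the compounds. To hide the contrast, however, it would have to remove several logs of cells, bringing both treatments close to the detection limit.

That is unlikely at 7.5%. Ethanol is used as a disinfectant at around 60–80%, whereas this concentration mainly slows growth, even over a day at 37 °C. S. aureus is fairly tolerant of ethanol, and an established biofilm is harder to kill than free cells. Dilute ethanol is also not an effective way to strip its matrix from a surface. The untreated biofilms may grow somewhat more during the second day, which could add a modest apparent reduction, probably under one log. Both treatments contain the same amount of ethanol, so that offset would be shared and would not close a gap of several logs. It simply means that a slight drop with curcumin need not reflect any activity of curcumin itself.

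The straightforward expectation therefore holds. Carvacrol should give a reduction of several logs, reported as a minimum if no colonies grow, while curcumin should give roughly zero to one log and remain close to the untreated control.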